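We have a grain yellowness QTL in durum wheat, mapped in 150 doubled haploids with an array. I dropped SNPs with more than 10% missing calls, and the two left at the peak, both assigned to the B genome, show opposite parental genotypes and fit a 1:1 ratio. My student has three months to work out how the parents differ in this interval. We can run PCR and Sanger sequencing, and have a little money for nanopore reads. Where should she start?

In a tetraploid such as durum, contrasting SNP calls do not prove that both parents possess the locus. Where B has been lost, a probe may pick up the A homoeologue and mimic a second allele. Truly B-specific probes would fail in about half your lines, so your 10% threshold would have removed them.

She should therefore start with the dropped SNPs. Have her place them along the chromosome and find any stretch that goes blank in one parent and a consistent half of the population, even if your two peak markers interrupt it. She can then compare yellowness between lines with and without that stretch.

Her first PCR should use primers conserved in A and B, with diagnostic differences between the primer sites. Both parents should give a band. In the Sanger traces, overlapping peaks at those positions show both copies, and A bases alone point to loss of B. This check matters because the cross-hybridisation explanation is an inference.

If B seems absent, buy roughly tenfold nanopore coverage. With B depth near zero, doubled A depth indicates replacement and normal A depth indicates simple deletion.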